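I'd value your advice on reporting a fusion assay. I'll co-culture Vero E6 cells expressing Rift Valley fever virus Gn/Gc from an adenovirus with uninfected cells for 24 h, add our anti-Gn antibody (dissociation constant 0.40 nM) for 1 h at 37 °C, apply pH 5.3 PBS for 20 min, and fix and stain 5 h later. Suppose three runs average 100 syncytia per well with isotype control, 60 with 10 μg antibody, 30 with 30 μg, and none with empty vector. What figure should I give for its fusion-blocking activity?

The pH 5.3 step catches my eye, since your 0.40 nM affinity was presumably measured near neutrality. Could acid strip the antibody off and hide its effect? It would have to let go before blocking fusion, yet you see substantial, dose-dependent inhibition, so enough stays bound. Any partial weakening is also part of what it would face in an endosome. With no empty-vector background to subtract, I'd report 40% inhibition of syncytium formation at 10 μg and 70% at 30 μg, relative to isotype control at pH 5.3. Give those doses as concentrations too, with the spread across your three runs. Half-inhibition falls at roughly 15 μg per well, by two-point interpolation.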